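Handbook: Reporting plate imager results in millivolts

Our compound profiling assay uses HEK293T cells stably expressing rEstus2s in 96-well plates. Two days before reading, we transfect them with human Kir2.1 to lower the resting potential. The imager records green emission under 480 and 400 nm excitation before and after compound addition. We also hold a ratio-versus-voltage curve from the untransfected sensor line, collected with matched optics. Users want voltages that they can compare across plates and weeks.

Most people would first read each well's ratio from the existing curve, trusting the ratio to cancel expression differences. It cancels the amount of sensor, but Kir2.1 changes how that sensor responds. Expect rEstus2s to lose roughly a quarter of its response, with a more positive midpoint and distorted ratios. The error depends on channel expression, so it changes between transfections.

1. Replace Kir2.1, trying Kir2.2 first. This matters most because it should remove most of the interference. Titrate the DNA against measured resting potential, since weak interference does not guarantee enough hyperpolarization.
2. Clamp cells with and without the channel from −120 to +80 mV, recording both wavelengths. Plate readings alone cannot separate altered voltage from altered sensing.
3. Normalize the 480 nm signal to −120 mV and fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). Here A is amplitude, Vh is midpoint and k is slope factor. Nearly flat curves give unreliable fits.
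4. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). Accept the channel if both the loss and the midpoint shift are small, because either will bias the voltages.
5. Plot ΔF against current density at −120 mV to reveal dependence on expression. For Kir2.1, the nonconducting V302M mutant separates this from clamp error, because suppression needs no current.
6. If the assay must keep Kir2.1, put A79W in the sensor's S1 helix. It nearly abolishes the loss in rEstus2s, and the slight slowing matters little in plate reads.
7. Build a new ratio calibration with the final sensor and channel at assay expression levels, so that it describes the cells in the wells.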